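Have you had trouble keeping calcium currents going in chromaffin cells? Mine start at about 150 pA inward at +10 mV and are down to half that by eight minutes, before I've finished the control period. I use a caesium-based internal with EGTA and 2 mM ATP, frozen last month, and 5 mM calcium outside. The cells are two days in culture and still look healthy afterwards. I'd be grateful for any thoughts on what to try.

This sounds like ordinary calcium channel rundown as the cytosol washes out. I'd start with a better supplemented internal.

- Add 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine on the day, recheck pH and osmolarity, and keep it on ice.
- Limit calcium loading with 10 mM EGTA and 20 ms steps from −80 mV every 20 seconds. If pausing restores some current, inactivation is contributing, and replacing calcium with 5 mM barium should help.
- Track series resistance, since worsening access can mimic rundown. Gentle suction often reopens it.

If the current still fades, use perforated patch with about 240 µg/mL amphotericin B, allowing 10 to 20 minutes for access. Either way, interleave vehicle controls so you can separate drug effects from any remaining rundown.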